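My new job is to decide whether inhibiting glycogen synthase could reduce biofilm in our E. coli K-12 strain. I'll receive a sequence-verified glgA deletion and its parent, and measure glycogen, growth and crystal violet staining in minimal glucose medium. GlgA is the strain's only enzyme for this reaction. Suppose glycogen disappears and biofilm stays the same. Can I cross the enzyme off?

A single knockout can mislead when another copy of the enzyme remains. In passaged Acinetobacter baumannii AB5075, the ppk1B mutant has less starvation polyphosphate but keeps its biofilm, whereas the ppk1A mutant loses biofilm with no clear polyphosphate drop. Labs disagree on that result, so I'd check it in my own cultures if I worked on that strain.

Here, though, only GlgA performs the reaction, and the deletion is verified. Removing this gene removes the whole activity I'm asking about. There is no second copy to overlook, so the ordinary comparison answers my question.

I'll grow the mutant and parent side by side from independent cultures with the same passage history. I'll include medium blanks, record growth, and measure glycogen and biofilm under the same conditions. My conclusion will cover biofilm in this medium only.

If biofilm falls while growth stays normal, the enzyme remains a candidate. If glycogen is gone and biofilm matches the parent, I'll cross off glycogen synthase for this endpoint and condition.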